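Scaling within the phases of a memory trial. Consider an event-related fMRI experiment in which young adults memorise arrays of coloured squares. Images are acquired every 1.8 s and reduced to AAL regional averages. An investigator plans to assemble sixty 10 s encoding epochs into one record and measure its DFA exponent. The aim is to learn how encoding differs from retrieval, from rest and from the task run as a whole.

Assembling such epochs generally raises the exponent above that of the intact task run, so the last comparison cannot be given a cognitive meaning. Segmenting and shuffling rest lowers its exponent slightly, and the two shifts together erase most of the task-rest gap. Conditions processed alike remain distinguishable, sometimes far more strongly in individual regions than overall. The investigator should therefore assemble retrieval exactly like encoding, shuffle an equal length of nonoverlapping 10 s rest epochs, fit the same small scales throughout, and report global and regional differences among these three records.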